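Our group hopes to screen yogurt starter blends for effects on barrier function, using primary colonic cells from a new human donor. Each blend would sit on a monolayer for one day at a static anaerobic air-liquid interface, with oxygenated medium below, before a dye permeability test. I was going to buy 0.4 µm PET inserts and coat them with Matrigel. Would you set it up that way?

I would start with 8 µm PET, bonding a thin collagen I layer to it and drying that before the Matrigel goes on. Colonic sheets on your intended inserts look sound in air, yet anaerobic gas causes patchy damage, and even Lactobacillus rhamnosus GG largely destroys them within a day. The film-bearing support keeps them whole.

That advantage isn't established for blends or across donors, so first run both supports through anaerobic culture and 24 hours with your starters. Measure living-cell coverage from edge to edge, and screen on whichever preserves it better.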